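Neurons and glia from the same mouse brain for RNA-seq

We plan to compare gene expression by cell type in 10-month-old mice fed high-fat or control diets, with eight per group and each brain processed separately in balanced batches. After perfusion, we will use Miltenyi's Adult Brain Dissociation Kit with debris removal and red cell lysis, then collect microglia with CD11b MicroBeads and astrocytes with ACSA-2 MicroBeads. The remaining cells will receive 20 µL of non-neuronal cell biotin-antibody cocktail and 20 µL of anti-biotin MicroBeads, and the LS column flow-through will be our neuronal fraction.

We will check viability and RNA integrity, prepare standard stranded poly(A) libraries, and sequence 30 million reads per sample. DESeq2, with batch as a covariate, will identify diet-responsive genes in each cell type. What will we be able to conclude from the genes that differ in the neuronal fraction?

Your microglia and astrocytes are captured by a marker, but your neuronal fraction is whatever fails to stick to a column. That matters at ten months, because dissociation tears off axons and dendrites and kills many adult neurons. The survivors are likely to share the flow-through with cells that escape depletion, such as oligodendrocytes, pericytes, ependymal cells and choroid plexus cells, although results differ between laboratories and some obtain high purity. With few neurons left, these could supply much of the RNA.

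A constant level of contamination would already make it hard to assign a diet response to neurons, and here it may not be constant. A high-fat diet can alter glial activation, blood vessels and tissue lipids, which could change how cells are released, where they settle during debris removal and how well a fixed amount of cocktail depletes them. It could also change which neurons survive. If a contaminant rose from two to four percent of the RNA, its specific genes would appear to double without any cell changing its expression.

Balanced batches make processing day an unlikely explanation, and eight separately processed brains give you real replication. Perfusion and red cell lysis should largely deal with blood. However, viability and RNA integrity say nothing about cell identity, and a shift in composition that follows diet will pass straight through the batch covariate. Marker genes could reveal such a shift, but adjusting for it may also remove the diet effect you want.

As designed, you could conclude that diet changes the RNA recovered in the depleted fraction. I am confident that you could not attribute those changes to regulation within neurons from these data alone, although I can't predict how impure the fraction will be.

I would keep the bead workflow for glia from one hemisphere, snap-freeze the other, and sort NeuN-positive nuclei from it for the neuronal comparison. That identifies neurons positively and removes the need for them to survive digestion, while keeping all three cell types from the same mouse. Use a library preparation suited to low-input nuclear RNA, and count intronic reads, since much of that RNA will be unspliced.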